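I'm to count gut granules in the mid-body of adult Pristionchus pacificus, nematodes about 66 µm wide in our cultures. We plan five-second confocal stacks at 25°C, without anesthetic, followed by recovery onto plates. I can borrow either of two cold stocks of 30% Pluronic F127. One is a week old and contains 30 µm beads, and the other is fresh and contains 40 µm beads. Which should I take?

The stocks will put the coverslip at slightly different heights, changing how it bears on the specimen. I shouldn't expect a proportionately slight effect, because contact geometry can decide how something grips, slips or deforms. I remember that pulling a pyramidal probe out of a cell can raise its membrane tension signal, possibly by tugging membrane along, while pulling out a cylinder doesn't.

Here the contact is glass against cuticle. If the wider gap supplies too little friction, granules will wander between slices, and I'll miss some and count others twice.

The numbers I know come from adult C. elegans. They can still move about 24 µm per five seconds with 40 µm spacers, but only 1–2 µm with 30 µm spacers, which squash them to half their diameter or a bit less. Even that isn't consistent across labs, so for Pristionchus it's only a lead. I'll start with the 30 µm stock, giving 55% compression, and press down to a single bead layer. I'll follow a landmark in several animals at five-second intervals, release them within ten minutes, and compare their thrashing with that of unmounted controls.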